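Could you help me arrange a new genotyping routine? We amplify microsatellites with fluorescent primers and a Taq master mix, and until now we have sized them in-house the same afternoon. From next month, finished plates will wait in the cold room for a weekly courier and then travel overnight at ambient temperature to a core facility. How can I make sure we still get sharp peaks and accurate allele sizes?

The usual first move is to lengthen the final extension for complete A-tailing and trust the cold room afterward. That can make matters worse. Leftover Taq can attach another untemplated base even at 4°C, and faster in transit, so the proper peak, N, gives way to N+1. Extra polymerase, longer extension and adenylation-promoting primer tails all encourage this.

Instead, quench every plate as it leaves the cycler, with EDTA to about 3 mM or three volumes of formamide. Freezing at −20°C works if the plates also travel frozen. Use only as much enzyme and extension as it takes to clear N−1.

Before switching, size some products fresh, then send treated and untreated portions through the whole journey. For each marker, compute H(N+1)/[H(N) + H(N+1)], where H is peak height. An increase confined to untreated portions implicates the enzyme. Check sizes against the fresh run too, since a fully converted allele looks perfectly sharp, and reamplify anything shifted. Some assays are unaffected, and protection beyond a week or so is not well established.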